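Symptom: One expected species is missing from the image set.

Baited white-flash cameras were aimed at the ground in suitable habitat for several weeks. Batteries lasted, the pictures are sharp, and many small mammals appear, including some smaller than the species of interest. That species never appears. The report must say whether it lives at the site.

Reporting "absent" or "rare" could dismiss a resident population. Other animals prove only that the cameras function. With Julia Creek dunnarts, for instance, expect this setup to yield about a tenth of the nightly detections of box traps.

Results vary between labs, so check your species and setup at occupied sites. Divide independent detections by working camera-nights to obtain p, then report P = 1 − (1 − p)^n for your n camera-nights. If this chance of detection is low, declare the survey inconclusive and use a method with a better measured rate.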